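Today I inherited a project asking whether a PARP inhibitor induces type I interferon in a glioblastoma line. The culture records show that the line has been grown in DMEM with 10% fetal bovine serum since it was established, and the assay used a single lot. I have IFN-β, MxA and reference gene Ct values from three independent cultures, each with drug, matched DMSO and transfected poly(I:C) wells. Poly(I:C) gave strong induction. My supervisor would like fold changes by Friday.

Could the medium have stimulated my controls? That concern arises with human platelet lysate, which can activate interferon signalling and shrink apparent induction. These cells have only ever grown in fetal bovine serum, so that cause is absent and I have no reason to change media or add a comparison.

I will use the ordinary calculation. Subtracting reference Ct from target Ct gives ΔCt, and subtracting the matched DMSO ΔCt gives ΔΔCt. I will run statistics on the three ΔΔCt values per gene and report 2^(−ΔΔCt) with confidence intervals.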